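A behavioural researcher would naturally expect a mouse to bury about half the marbles in its cage, leaving room for an anxiety drug to lower the score. Nursing mothers with their pups bury almost none. An experiment designed around the ordinary baseline then has no decrease to detect.

What looks like a constant of the assay may belong only to the population that supplied it.

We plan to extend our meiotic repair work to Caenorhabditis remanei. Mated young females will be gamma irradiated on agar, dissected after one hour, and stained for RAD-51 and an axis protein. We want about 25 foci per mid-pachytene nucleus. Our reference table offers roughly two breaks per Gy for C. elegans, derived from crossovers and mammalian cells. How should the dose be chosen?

The only available figure comes from outside the population to be studied, so using it would build that outside population's response into our design. The table corresponds to the ordinary mouse, and our females to the mothers. The likely cost is an underdosed series with too few foci, although here we can adjust the dose without changing the assay.

In C. elegans, the measured gain can be about 0.7 foci per Gy, a third of the tabulated yield. The cause is unknown and agreement among labs is incomplete, so check whether C. remanei follows suit.

1. Take the C. elegans totals, about 12 foci at 10 Gy and 25 at 30 Gy, as provisional.
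2. Pilot 0, 10, 20, 30 and 45 Gy, fixing at one hour.
3. Count at least six gonads per dose across two replicates.
4. Compare focus positions with controls, especially above 30 Gy. In C. elegans, they change by 60 Gy.
5. Interpolate the dose for 25 foci and confirm it in a new batch.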